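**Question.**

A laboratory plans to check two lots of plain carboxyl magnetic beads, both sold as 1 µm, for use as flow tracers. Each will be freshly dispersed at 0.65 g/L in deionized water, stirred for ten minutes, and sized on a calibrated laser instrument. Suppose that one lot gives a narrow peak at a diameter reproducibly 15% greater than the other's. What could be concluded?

**Model answer.** Reading particle size as bead size requires one bead per particle, because groups recorded as individuals look too large. Fish surveys face this when spotters apparently merge distant schools into fewer, bigger sightings. Among magnetic beads, the risk arises with RNA-loaded oligo(dT) beads, which reach 3–6 µm in stirred water, probably by linking through their RNA.

Such inflation needs something to hold beads together. These are plain carboxyl beads, with neither oligo(dT) nor RNA, and they stay single in water. They are also the material of interest, so no inference to loaded beads is involved.

The ordinary interpretation holds: the beads of one lot are about 15% wider. The laboratory should measure in water as planned and use each lot's own diameter in its tracer calculations.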